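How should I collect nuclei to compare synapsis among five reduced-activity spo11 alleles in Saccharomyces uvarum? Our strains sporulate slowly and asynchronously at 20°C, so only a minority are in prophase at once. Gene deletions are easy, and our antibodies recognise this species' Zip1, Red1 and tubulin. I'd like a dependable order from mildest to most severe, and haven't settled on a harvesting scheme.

Best answer. With so few cells at the right stage, you'll be tempted to stall them and collect late. But stalled cells keep working, and differences between groups can fade or reverse in the meantime. Immunologists meet this with natural killer cells in mixed blood cultures. Low oxygen lowers interferon output on day three but appears to raise it by day seven, probably because the controls divide and lose output.

Your equivalent of that long culture would be deleting NDT80, although here it is the mutants that would drift, looking healthier than they are. In S. cerevisiae, prolonged arrest turns rare partial synapsis into nearly universal synaptonemal complex for some severe alleles, probably because breaks keep forming. Other alleles barely move, so the order is unreliable. For S. uvarum that's a suspicion, which only an arrested versus unarrested comparison would settle.

For your ranking, leave NDT80 alone. Hold 20°C throughout, and use a pilot to find when Red1-positive nuclei and synapsis peak in each strain. Pick at least 100 nuclei by Red1, call two or more Zip1 lines synapsis, and check that the order holds at adjacent times.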